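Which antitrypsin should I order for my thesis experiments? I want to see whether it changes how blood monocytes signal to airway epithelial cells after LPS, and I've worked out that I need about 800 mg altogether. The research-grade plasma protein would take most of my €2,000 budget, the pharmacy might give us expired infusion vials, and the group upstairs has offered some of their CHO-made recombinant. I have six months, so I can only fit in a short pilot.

I'd use the expired infusion vials. One typically holds about 1 g of low-endotoxin human plasma antitrypsin, enough for your whole project, leaving your budget for cultures and ELISAs. Ask the pharmacy this week for two unopened, properly stored vials from one lot, with permission for research use.

Reconstitute as directed, exchange into your assay buffer to remove excipients, filter sterilise and freeze single-use aliquots at −80 °C.

For a two-week pilot, check elastase inhibition and endotoxin, then test 0.5, 1 and 2 mg/ml on monocytes from three donors, adding it an hour before 10 ng/ml LPS. Keep serum low, since it contains antitrypsin. Include matched buffer and protein-only controls, and give the epithelial cells LPS plus antitrypsin incubated without monocytes, because both carry over in conditioned medium.

If the pharmacy hasn't agreed within two weeks:

- Research-grade plasma protein is the best fallback. Test a small pack and reserve that lot, since activity and endotoxin vary.
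- The CHO recombinant is better if the group can supply all 800 mg at consistent quality. Its glycosylation differs, so otherwise save it for confirming your key result.

Whichever you use, stick to one source for the main series, because preparations can differ in their immune effects. If you plan to filter out the antitrypsin and study the small factors that suppress IL-1β release, ask for Zemaira and check the lot with a free thiol assay. That indirect effect seems to need a free Cys232, which is capped in many preparations.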